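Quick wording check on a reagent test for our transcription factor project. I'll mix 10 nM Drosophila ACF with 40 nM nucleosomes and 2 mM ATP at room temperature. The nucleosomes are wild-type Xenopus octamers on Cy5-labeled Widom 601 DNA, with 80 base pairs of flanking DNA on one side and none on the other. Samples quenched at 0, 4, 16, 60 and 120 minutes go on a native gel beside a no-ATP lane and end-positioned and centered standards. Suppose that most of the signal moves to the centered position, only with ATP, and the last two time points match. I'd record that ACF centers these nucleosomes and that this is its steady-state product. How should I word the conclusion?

A band at the centered position could arise without ACF moving anything if the octamers slid thermally. But 601 holds its position well at room temperature, and the no-ATP lane would show any drift. That lane also argues against a shift caused simply by ACF binding. With one ACF per four nucleosomes, even an ATP-dependent bound complex could hardly account for most of the signal.

Could the band be a different particle? Histone loss changes mobility, but free DNA runs well away from nucleosomes, and a hexasome would have to form efficiently and happen to match the centered standard. With intact wild-type octamers and no added histone acceptor, sliding is much the simpler reading. An 80 base pair flank gives ACF ample room, leaving about 40 on each side, although the gel can't locate the dyad to the base pair.

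The matching late samples could also mean that the reaction stopped. Even at a generous few hundred ATP per enzyme per minute, though, 10 nM ACF would use only about 0.4 mM in two hours, so the fuel should last. Enzyme decay isn't formally excluded, but it would matter most if the reaction stalled with the bulk at the end or at intermediate positions. Here most has reached the middle, where an enzyme that moves nucleosomes toward the longer flank should maintain them. Steady state fairly describes that population without implying that individual nucleosomes stop moving.

Given those results, I'm confident the conclusion stands as planned. I'd write: "ACF repositions end-positioned 0/80 nucleosomes in an ATP-dependent manner, giving a predominantly centered steady-state distribution by 60 minutes, as judged by native gel mobility."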